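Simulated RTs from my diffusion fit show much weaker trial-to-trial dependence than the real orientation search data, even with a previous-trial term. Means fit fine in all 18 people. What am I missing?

My best bet is slow fluctuation in attention, practice or fatigue, which correlates neighbouring RTs in ways a one-back term misses. Compare real and simulated autocorrelations out to lag 50.

1. A long tail suggests slow fluctuation. Let drift rate or boundary vary through a spline or AR(1) process, or fall back on blockwise parameters.
2. An excess lasting several trials suggests accumulating priming. Use exponentially decaying orientation history on drift rate.
3. A mismatch only at lag 1 suggests post-error slowing or missing interactions between orientation, location and response repetition. Let errors raise the boundary, and add those interactions.

Before refitting, check that you simulate each person's actual trial order, then detrend both datasets identically. If the gap closes, slow fluctuation is your answer.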